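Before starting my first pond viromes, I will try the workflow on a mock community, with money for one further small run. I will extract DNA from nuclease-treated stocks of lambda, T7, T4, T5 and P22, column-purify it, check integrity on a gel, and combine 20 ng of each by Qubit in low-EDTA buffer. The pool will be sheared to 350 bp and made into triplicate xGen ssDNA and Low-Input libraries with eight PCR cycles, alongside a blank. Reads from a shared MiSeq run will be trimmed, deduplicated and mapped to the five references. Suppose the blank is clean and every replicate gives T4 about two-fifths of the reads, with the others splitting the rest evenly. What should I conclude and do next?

Equal masses should give about a fifth of the reads each, so 40% against 15% means T4 is overrepresented roughly 2.7-fold. Genome length is tempting, since T4 makes up two-fifths of the summed references, but that would apply to an equimolar pool and would lift T5 to nearly 30%. Deduplication penalising the small genomes should also favour T5. Its sitting level with the others argues against both.

The clean blank makes reagent contamination unlikely, and agreeing triplicates exclude random library variation, although they share one pool and would all inherit a pipetting mistake. Residual host DNA would have to dilute four stocks almost identically. T4 is AT-rich, but so is T5 to a lesser degree, and I would expect composition bias to give a gradient.

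What singles out T4 is that its cytosines are hydroxymethylated and glucosylated. Qubit converts fluorescence to mass using an ordinary DNA standard, assuming my sample binds and lights up the dye equally well. If glucosylated DNA fluoresces less, my nominal 20 ng could have been nearer 50 ng, and the libraries would be faithfully reporting an uneven pool. If the modifications hindered the library enzymes instead, I would expect too few T4 reads. Undermeasured input therefore fits the direction, though I am unsure it explains the whole excess. The risk is that I alter a sound workflow to correct an error in my standard.

I will keep the remaining run unspent and remeasure the five DNA stocks by A260, comparing each with its Qubit value. Absorbance is imperfect, but should reveal a discrepancy this large. If T4 alone has an absorbance-to-Qubit ratio two to three times the others, I will correct the expected proportions and take the library workflow to the ponds unchanged. If the ratios agree, the spare run goes to a freshly mixed pool to separate a pooling error from real library bias.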